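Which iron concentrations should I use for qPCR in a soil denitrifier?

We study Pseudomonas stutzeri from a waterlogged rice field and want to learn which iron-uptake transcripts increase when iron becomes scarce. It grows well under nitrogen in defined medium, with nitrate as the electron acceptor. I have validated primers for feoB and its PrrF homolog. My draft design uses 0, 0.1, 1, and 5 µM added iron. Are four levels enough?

Nitrate respiration depends heavily on iron enzymes, which may explain why cells deprived of iron can stall without switching on their starvation genes. In anaerobic P. aeruginosa, lowering the iron supply suppresses growth but scarcely moves PrrF or pvdS. Supplying iron together with calprotectin, an Fe(II)-sequestering protein, lets cells multiply and induces both strongly. Extra dilutions or pre-starvation are therefore unlikely to help.

Reports are inconsistent even for that species, so treat this as something to test in yours. Grow a metal-replete starter and dilute it to OD600 0.05 in oxygen-free medium with your usual trace metals, 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium for tight metal binding. Set up buffer-matched vials with 0, 10, and 20 µM calprotectin, plus a no-iron vial for comparison. Sample around 8 hours, adjusting for your strain's growth rate.

Use the smallest dose at which PrrF and colony counts both increase, then check feoB. Poor yield or reduced iron content is insufficient evidence. Since the protein also binds zinc, manganese, and nickel, watch their uptake genes before crediting everything to iron.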